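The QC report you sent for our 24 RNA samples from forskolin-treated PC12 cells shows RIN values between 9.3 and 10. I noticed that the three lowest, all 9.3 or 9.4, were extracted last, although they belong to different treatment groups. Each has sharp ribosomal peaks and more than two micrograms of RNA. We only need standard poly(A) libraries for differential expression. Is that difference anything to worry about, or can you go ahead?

There's nothing to worry about, and we can go ahead with all 24. Poly(A) library preparation generally calls for a RIN of at least 7 or 8, so even your lowest samples are excellent. A spread of 9.3 to 10 is normal for cultured cells, and the sharp ribosomal peaks support that.

The last three may have waited a little longer during extraction, but a few tenths of a RIN unit can also come from the measurement itself. Either way, I wouldn't expect a meaningful effect on transcript coverage or differential expression. They also fall in different treatment groups, so the difference is unlikely to mimic a forskolin response. You don't need to re-extract them or include RIN in your statistical model.

Two micrograms is plenty. I'd use the same input for every sample, around 500 ng, and prepare stranded libraries in one batch with treatment groups mixed across the plate. That leaves enough for a repeat library or qPCR follow-up. Sequencing them as one pool at 20 to 30 million reads per sample is ample for gene-level comparisons.

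Keep any RNA you still have at minus 80°C, and include the extraction order in the sample sheet alongside treatment and culture replicate, so that it's on hand for the routine PCA.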